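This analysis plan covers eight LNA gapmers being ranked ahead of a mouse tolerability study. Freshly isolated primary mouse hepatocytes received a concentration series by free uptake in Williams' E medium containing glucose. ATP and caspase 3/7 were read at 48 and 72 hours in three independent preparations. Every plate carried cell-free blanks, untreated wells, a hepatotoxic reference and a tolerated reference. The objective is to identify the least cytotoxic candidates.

Glucose can conceal gapmer toxicity when the test cells are glycolytic, as hepatoma lines are, because they keep making ATP despite mitochondrial damage. Such lines call for two to five days of dosing in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. These plates contain fresh primary hepatocytes, which already depend on oxidative metabolism. A sugar change is unlikely to add much, so the data will be analyzed as collected.

Each signal will be blank-subtracted and divided by the blank-subtracted mean of untreated wells on its plate. A plate will qualify if its untreated cells are healthy and its two references separate. Those references will also define the flagging thresholds.

Concentration-response curves will be fitted for each endpoint and time, with the cell preparation as the unit of replication. Candidates will be ranked by the lowest concentration that crosses a threshold, with preference for those that cross at higher concentrations or never. The mouse study will still assess liver injury directly, since these cultures can miss immune-mediated effects.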